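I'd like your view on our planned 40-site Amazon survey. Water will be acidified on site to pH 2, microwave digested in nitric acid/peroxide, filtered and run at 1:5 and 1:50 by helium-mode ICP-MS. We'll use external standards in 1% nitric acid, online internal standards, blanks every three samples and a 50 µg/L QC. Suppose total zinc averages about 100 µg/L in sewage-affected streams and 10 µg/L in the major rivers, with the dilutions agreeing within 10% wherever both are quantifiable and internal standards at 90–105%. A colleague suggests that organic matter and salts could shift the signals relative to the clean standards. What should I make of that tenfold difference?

Consider what a zinc ion goes through. In the stream it may be bound to organic matter or particles. Acidification releases much of it and keeps it off the bottle walls during transport. Digestion then destroys most organic ligands before filtration, so it reaches the plasma in much the same form as zinc in your standards.

There, residual salts, carbon or stronger acid could alter its transport and ionisation, and internal standards may track zinc imperfectly because it is relatively hard to ionise. But erasing your contrast would require a tenfold differential bias. These are diluted freshwater digests, internal standards stay at 90–105%, and a further tenfold dilution changes results by no more than 10%. Substantial suppression or enhancement would change with dilution. Even if river samples are quantifiable only at 1:5, their dilute matrix is an unlikely source of severe suppression. I would expect a residual bias of roughly 10–20% at most.

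The ion could also be joined by zinc from bottles or reagents. Low digestion and field blanks would exclude this, and uniform contamination would shrink the contrast anyway.

You should read the difference as real: the sewage-affected streams contain about ten times as much total recoverable zinc as the major rivers.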